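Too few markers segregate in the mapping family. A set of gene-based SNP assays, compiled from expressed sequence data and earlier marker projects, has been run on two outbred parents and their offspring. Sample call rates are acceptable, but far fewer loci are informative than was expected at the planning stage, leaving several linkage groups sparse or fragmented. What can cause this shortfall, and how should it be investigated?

The likeliest cause is that the SNPs were discovered in other germplasm and these parents are homozygous for them. A locus segregates only if at least one parent is heterozygous. With unrelated parents, that happens about 75% of the time at best, and only 33% at a minor allele frequency of 0.1.

Inspecting the cluster plots with the parents highlighted separates the main possibilities:

- Homozygous parents with uniform offspring indicate uninformative SNPs, or EST sequencing errors if a diversity panel is also invariant. Both need replacing.
- Visible segregation at discarded loci indicates miscalling or filtering. Rescore them, retaining both 1:1 and 1:2:1 classes.
- Apparent heterozygosity in every sample suggests co-amplified paralogues, which need locus-specific primers.
- Failed loci or unexpected homozygotes suggest introns or primer-site variants, and call for redesign.

Next, tally informative loci by marker source, parent and expected position. One poor source points to discovery bias, whereas long gaps in one parent suggest homozygosity by descent. Check parentage too, and confirm that the software is set for an outbred cross.

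The most dependable remedy is to sequence both parents and design assays on their heterozygous sites, testing each on the parents and six to eight offspring first. If replacements must come from the EST list, use untried contigs or new sites on those whose assays simply failed. Leave contigs that gave an invariant SNP in the diversity panel until last, since their other SNPs may rest on the same faulty reads or rare haplotype. Genotyping by sequencing is better if gaps are widespread. Regions homozygous in both parents require a second family.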